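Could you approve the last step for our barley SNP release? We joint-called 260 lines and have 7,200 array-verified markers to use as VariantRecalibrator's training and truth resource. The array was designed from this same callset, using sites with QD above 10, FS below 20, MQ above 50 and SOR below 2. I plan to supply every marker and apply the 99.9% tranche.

A hasty review would wrongly send this list back for cleaning. Array markers cause trouble when they are poorly called in the data being recalibrated, because they then teach the model artifacts and pull the tranche cutoff down. Yours were selected from these very calls under tighter limits than the usual exclusions of QD < 2, FS > 60, MQ < 40 or SOR > 3. Another screen would remove nothing.

Go ahead with all 7,200 as training and truth, recalibrate the raw SNPs, and apply 99.9% as planned.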